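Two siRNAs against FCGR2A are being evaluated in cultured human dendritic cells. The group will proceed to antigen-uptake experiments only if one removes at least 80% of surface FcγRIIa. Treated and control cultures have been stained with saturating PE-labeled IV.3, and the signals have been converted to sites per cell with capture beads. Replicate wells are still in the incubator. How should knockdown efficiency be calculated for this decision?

Begin with the sources of fluorescence. These cells can display FcγRIIb as well, and IV.3 at counting concentrations binds some fraction f of it. Writing a for control FcγRIIa, b for FcγRIIb and k for true knockdown gives

control = a + fb,

treated = (1 − k)a + fb,

provided b is unchanged. Therefore,

apparent knockdown = k × a / (a + fb).

If fb were half of a, a true 90% knockdown would read as 60%, and a good siRNA would be rejected. A fluorescence-minus-one control contains no IV.3, so it cannot remove fb.

That term must be eliminated during staining. Harvest the replicate wells into ice-cold azide buffer and apply a validated Fc block. Preincubate every treated and control sample for about 15 minutes with unlabeled, aglycosylated 2B6 (10 µg/mL), then add saturating IV.3 on top. After calibration and background subtraction, k = 1 − treated/control.

The effect has not been consistent across labs. Confirm with fresh blood that 2B6 suppresses IV.3 binding to B cells but not monocytes, and compare blocked with unblocked dendritic cells.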